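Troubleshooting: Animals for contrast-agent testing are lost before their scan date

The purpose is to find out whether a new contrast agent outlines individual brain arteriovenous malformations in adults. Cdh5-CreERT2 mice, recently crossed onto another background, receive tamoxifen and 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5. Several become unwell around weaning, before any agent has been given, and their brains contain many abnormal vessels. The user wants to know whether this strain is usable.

Declaring the strain too fragile would blame the mice for a likely overdose. Although 1×10⁹ GC is small for gene delivery, lesions need only rare initiating events, and this amount can produce nearly 60. Choose the dose from the count you need: mean lesions ≈ dose/(1.6×10⁷ GC), so about 3×10⁷ GC gives two and permits adult survival. That estimate is tentative and cannot be assumed for a new background. Recalibrate with 1×10⁷, 3×10⁷ and 1×10⁸ GC, counting lesions across whole brains and following survival to scanning age.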